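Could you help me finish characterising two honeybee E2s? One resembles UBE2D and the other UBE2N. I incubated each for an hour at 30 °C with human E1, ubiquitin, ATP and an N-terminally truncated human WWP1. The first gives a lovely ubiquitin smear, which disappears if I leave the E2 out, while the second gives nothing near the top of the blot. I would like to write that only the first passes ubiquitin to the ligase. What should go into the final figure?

Your figure most needs a direct charging test and a catalytically dead version of each E2. Leaving out an E2 takes away anything it does by binding as well as by catalysis. A shortened HECT ligase can give your pattern even with an E2 that cannot be charged, and replicates would simply reproduce it. This is sparsely documented and may not apply to WWP1, but the following will tell you.

1. Mix each E2 at 2.5 µM with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in buffer containing magnesium. Leave out ligase and partner proteins, which can drain the thioester. Stop within ten minutes at room temperature, and run samples with and without reductant. You want a band roughly 8.5 kDa above the E2 that reduction removes. That proves loading only.

2. Replace each catalytic cysteine with alanine. Avoid serine, which can still accept ubiquitin. Purify the mutants as you did the originals, and verify that they are folded and unchargeable.

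3. Repeat the WWP1 reaction with matched concentrations of wild type and mutant, plus lanes lacking E1, E2, ligase or ATP. Reduce the samples and blot for ubiquitin. If the gel is crowded, sacrifice an extra omission lane before the mutant.

4. If you can, compare both forms with a compatible RING ligase, which depends on the E2's own chemistry.

5. Assay your UBE2N-like protein with ligase both with and without its variant partner. The partner usually enables K63 chains, but its effect is not consistent between labs. Inspect the whole blot for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before calling this enzyme inactive.

Claim transfer where the wild type charges and the products require its cysteine. Should the mutant smear too, your E2 may still be active, but this assay cannot show it. Reduce the time or concentrations, use full-length WWP1, or follow discharge of purified, charged E2 onto the ligase without E1.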